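In whole-mount immunofluorescence of sea urchin embryos, the fixative changes where Ephrin appears to be. Ectodermal cells extend cytonemes, actin-containing threads 0.1–0.2 µm wide and up to 15 µm long, from their basal surfaces into the blastocoel. After fixation in PEM, a buffer designed to stabilize the cytoskeleton, most of the visible Ephrin staining in dorsal ectoderm lies on these threads. Ordinary buffered formaldehyde and cold methanol do not show them, although the evidence for that is limited and qualitative.

The loss is easy to miss, because the correct tissue stains with all three fixatives. A routine preparation looks convincing while making the ligand seem confined to cell bodies.

The threads exist in living embryos, so PEM does not create them. One possible explanation for the difference is that PEM stabilizes structures that the other fixatives destroy. Another is that the threads survive routine fixation, but their Ephrin is extracted or hidden from the antibody. PEM is the better choice either way.

1. Fix in PEM fixative, conventionally formaldehyde in PIPES, EGTA and magnesium. Twenty minutes in a modified PEM works. Take the composition from an established sea urchin protocol, and don't count on all versions performing alike.
2. Wash in PBS, block, and stain for the ligand. Include phalloidin to check that ligand-positive threads contain actin.
3. Take confocal sections through the ectoderm in profile, with enough blastocoel in view to include whole threads. Locate the basal surface by DIC.
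4. For Ephrin, use ventral ectoderm as an internal negative control. It has cytonemes but lacks the ligand.

If even phalloidin shows no threads, image live embryos expressing membrane GFP or Lifeact-GFP before concluding that there are none.

The fixative effect applies to Ephrin, detected with one antibody, in Strongylocentrotus purpuratus. Whether it extends to other ligands, antibodies or species is not established. So whenever you map a membrane-bound ligand, split one batch between PEM and your usual fixative and image the basal surface with identical settings. Finding a ligand on cytonemes does not show that it needs them to signal.

If you only need to know which tissue expresses Ephrin, routine fixatives are adequate. To see where it lies on those cells, use PEM. For another ligand, switch if only PEM reveals ligand-positive threads, and keep your usual fixative if both do.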